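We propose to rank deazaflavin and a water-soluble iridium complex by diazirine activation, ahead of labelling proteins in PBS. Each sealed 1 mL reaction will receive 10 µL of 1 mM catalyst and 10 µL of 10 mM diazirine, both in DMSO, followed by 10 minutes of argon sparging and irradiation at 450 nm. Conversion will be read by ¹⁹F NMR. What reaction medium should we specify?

Oxygen quenching is the obvious concern, but your sparging deals with it. I also considered whether a common medium would favour one catalyst, as happens when only one is near its preferred conditions. Deazaflavin is underrated when a hydrophobic rival forces both into abundant DMSO, because under light it forms dimethyl sulfone from the solvent and decays sooner.

Your iridium complex dissolves in water, so nothing forces that choice. The stocks supply just 2% DMSO, which deazaflavin tolerates. The ordinary design, with both catalysts in the application buffer, is sound. Specify 980 µL PBS at pH 7.4 for every vial, and run the usual time course of 1, 2, 5 and 15 minutes against dark controls.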